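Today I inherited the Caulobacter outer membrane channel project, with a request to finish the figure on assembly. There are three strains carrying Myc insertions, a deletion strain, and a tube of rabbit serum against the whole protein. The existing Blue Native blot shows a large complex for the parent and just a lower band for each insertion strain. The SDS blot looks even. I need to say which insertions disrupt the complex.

I will first run twin native blots from each extract, one with serum and one with anti-Myc, titrating both. That clear lower band does not prove the serum could see a mutant's complete complex, whose epitopes might be disrupted or covered. A specific upper band with either antibody would mean some assembles. Anti-Myc could miss it as well, so I also need bilayer recordings and complementation, with the deletion strain as control. I will label an insertion disruptive only if both blots show smaller forms alone and function agrees. For now, my legend says "complex not detected."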